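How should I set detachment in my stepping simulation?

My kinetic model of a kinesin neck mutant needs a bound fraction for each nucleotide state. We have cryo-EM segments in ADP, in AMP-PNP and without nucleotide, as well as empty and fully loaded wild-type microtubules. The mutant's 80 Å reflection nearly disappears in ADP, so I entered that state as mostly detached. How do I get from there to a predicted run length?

Check that ADP input first, because run length depends heavily on it. Heads that stay attached but swivel also lose the reflection, and mutants can bind well in ADP.

Make real-space averages without sorting by decoration, equalize the tubulin walls, and integrate the entire outer halo. Estimate coverage as (sample − empty)/(loaded − empty). Plenty of density despite the faint reflection calls for a mobile attached state in your model. This estimate is largely untested, so confirm it by co-sedimentation in your ADP buffer, with a control lacking microtubules.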